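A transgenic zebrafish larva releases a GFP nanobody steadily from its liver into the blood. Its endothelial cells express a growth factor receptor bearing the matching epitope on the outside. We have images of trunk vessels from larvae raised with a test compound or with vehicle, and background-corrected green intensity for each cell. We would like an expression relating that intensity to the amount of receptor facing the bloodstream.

Let S be the fluorescence of labeled surface receptor. It enters the cell with rate constant k, carrying its nanobody along. Internal fluorescence I lasts an effective time T before quenching, degradation or recycling removes it. Continuous secretion keeps relabeling the surface, so

dI/dt = kS − I/T.

At steady state, I = kTS, and total fluorescence is

F = S(1 + kT).

Acidity shortens T but need not make kT small. If kT were 4, four fifths of the light would be internal, and a complete uptake block would dim the cell unless S rose at least fivefold. Brightness alone therefore cannot give S. The procedure follows.

1. Estimate the split in vehicle larvae, which matters most. Summed punctate divided by summed diffuse fluorescence approximates kT, provided these are internal and surface pools. Bleach both using directly tagged receptor: membrane refills laterally, while isolated vesicles recover poorly. Surface clusters can also be immobile, so check AP-2 and Rab7 overlap.
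2. Add a cytoplasmic red tag. Red-only spots suggest biosynthetic carriers, while two-color spots have seen the surface. Verify that green requires the epitope.
3. Measure F and puncta per micron separately in each condition. If both drop, suspect lower k first.
4. Block dynamin acutely, handling controls identically, and count spots by region. Disappearance supports endocytic origin. Persistence does not exclude it, so verify the block, then use the two colors, endosome markers and AP-2 depletion.
5. Use red to check expression and intracellular retention, and confirm that the liver still secretes nanobody.
6. Assess distribution with a direct endogenous tag, since overexpression can mislocalize receptors.

If kT is small, or the readout is surface-selective, a block may instead brighten cells. Internal dominance is inferred from one worm receptor in one neuron type, so measure it in these vessels.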